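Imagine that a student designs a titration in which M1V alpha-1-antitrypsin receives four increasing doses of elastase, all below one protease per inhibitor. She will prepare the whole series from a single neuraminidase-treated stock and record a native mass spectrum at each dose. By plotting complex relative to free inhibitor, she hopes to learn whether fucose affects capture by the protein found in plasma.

Question 1: Would overlapping curves show that fucose has no effect in the native protein?

No. Untreated monofucosylated M1V gives relatively more elastase complex than non-fucosylated M1V, and neuraminidase removes the difference without detaching the fucose. Every point in her titration comes from the same digest, so extra doses do not address the problem.

Question 2: What should she add and calculate?

She should run a parallel series from untreated stock, with matching doses and both stocks in 200 mM ammonium acetate. At each dose, she should pair peaks differing only by one fucose (146 Da) and calculate F = (complex/free for the monofucosylated form) ÷ (complex/free for the non-fucosylated form). Independent repeats provide the scatter.

Question 3: If F differs between the series beyond scatter, what can she conclude?

She can conclude that the treatment changes the comparison. She cannot tell whether a lost glycan contact with the reactive center loop, overall charge loss or the acidic incubation is responsible. Whichever it is, she should answer her plasma question from the untreated series.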